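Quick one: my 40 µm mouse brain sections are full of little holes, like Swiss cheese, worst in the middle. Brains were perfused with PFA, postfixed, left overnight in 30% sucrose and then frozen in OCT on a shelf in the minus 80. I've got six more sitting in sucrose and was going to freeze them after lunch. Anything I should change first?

Yes, freeze them faster. The holes are almost certainly ice crystal damage: air in a minus 80 cools tissue slowly, and the centre freezes last. Overnight sucrose may also have been too short to protect the middle.

1. Check that the brains have sunk. If any still float, leave them in fresh 30% sucrose at 4 °C. Whole brains often need two or three days.
2. Blot off surface sucrose and embed in a small mould with just enough OCT to cover.
3. Cool isopentane with dry ice to about minus 50 °C in a fume hood. Hold the mould in it, with the liquid below the rim, until the block is white throughout, usually a minute or two. Powdered dry ice also works, but direct liquid nitrogen tends to crack brains.
4. Store tightly wrapped at minus 80, and allow 30 to 60 minutes at about minus 20 °C before cutting.

Freeze one sunken brain after lunch and cut to the middle before committing the other five, which can wait a few days. If holes persist, suspect weak fixation, especially if the brains are soft or pink, and give the rest another night in 4% PFA before returning them to sucrose.

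The existing holes are permanent, so keep those sections for antibody trials.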